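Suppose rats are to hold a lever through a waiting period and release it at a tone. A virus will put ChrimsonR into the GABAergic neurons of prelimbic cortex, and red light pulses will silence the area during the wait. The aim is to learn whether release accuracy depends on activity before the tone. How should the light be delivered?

Behavior reflects the whole time that neurons are suppressed, which equals train duration plus recovery time. Isolating the wait therefore requires full suppression and negligible recovery time.

In mouse secondary motor cortex, ChrimsonR-driven inhibition is already complete locally at 10 Hz (2 ms, 2 mW), and faster trains prolong it beyond the light. Here, that would let a disrupted release pass for disrupted waiting.

Rats may need different settings, so record awake, interleaving no-light trials with 5, 10, 20 and 40 Hz trains. Excluding light-excited cells, choose the slowest train that gives complete silence and prompt recovery.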